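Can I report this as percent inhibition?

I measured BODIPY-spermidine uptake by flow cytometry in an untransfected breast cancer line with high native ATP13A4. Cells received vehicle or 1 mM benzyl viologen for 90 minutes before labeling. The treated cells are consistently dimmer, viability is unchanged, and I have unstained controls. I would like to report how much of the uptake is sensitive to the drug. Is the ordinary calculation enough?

Cells become fluorescent as they accumulate labeled polyamine, and an effective blocker reduces that accumulation. Benzyl viologen can fail when uptake is driven by overexpressed ATP13A4 in another cell background, which is when the competing substrate MGBG is useful. Your cells use their native uptake system and respond to the drug, so go ahead as planned.

Subtract the unstained background from both means, then calculate 100 × (1 − treated/vehicle) for each replicate. Call the result benzyl viologen-sensitive uptake, since the drug alone does not identify the transporter.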